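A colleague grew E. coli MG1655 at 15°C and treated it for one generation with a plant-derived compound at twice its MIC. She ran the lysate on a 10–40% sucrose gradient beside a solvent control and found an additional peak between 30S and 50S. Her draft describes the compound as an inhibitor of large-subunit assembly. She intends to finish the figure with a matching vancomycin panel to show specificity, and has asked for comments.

Gradient peaks form when particles sediment at similar rates, whether they are being built or falling apart. After a generation in an antibiotic, a culture may contain both kinds. Her vancomycin panel may well show its own particle near 40S, despite the drug's cell-wall target. Support for that effect is slim and lysis is only a proposed cause, so she should run the panel while monitoring turbidity and released RNA.

Above all, she needs earlier samples. She should add [14C]-uridine at dosing and harvest at about 1%, 15% and 100% of a generation, with solvent, vancomycin and tetracycline alongside. Comparisons should come from before any lysis or vancomycin peak.

An early particle should then be examined for unprocessed 23S rRNA, relative to the same solvent fractions, and for factors such as DeaD. Its label should reach mature ribosomes after washout and an unlabeled chase. Claiming direct inhibition also requires intact translation, including ribosomal protein synthesis. For now, her draft can report only an unidentified particle.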